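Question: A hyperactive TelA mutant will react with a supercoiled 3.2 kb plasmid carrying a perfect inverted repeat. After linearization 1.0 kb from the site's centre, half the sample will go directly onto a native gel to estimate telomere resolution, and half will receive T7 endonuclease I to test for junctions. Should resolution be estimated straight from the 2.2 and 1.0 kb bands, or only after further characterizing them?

Model answer: The estimate assigns bands to a process by size alone, which overstates that process whenever another yields identical fragments. T7 endonuclease I can do so here. It cuts these junctions mainly into single arms, for uncertain reasons, and central asymmetry does not reliably prevent this. In a digested sample, those arms would be mistaken for resolution products.

That contribution requires contact with the nuclease, however, and the half being scored goes directly onto the gel. Its junctions remain in the slow bands. Take the first course: add the 2.2 and 1.0 kb signals and divide by the total in that lane.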